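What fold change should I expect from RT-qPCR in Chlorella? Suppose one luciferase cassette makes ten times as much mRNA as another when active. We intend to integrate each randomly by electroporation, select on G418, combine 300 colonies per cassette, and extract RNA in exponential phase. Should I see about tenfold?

Best answer: Your prediction concerns active individuals, but your sample includes every survivor. Inactive members lower the signal without removing the background, which squeezes ratios. For illustration, outputs of 100 and 10, with 5% active and a background of 5, read as 10 and 5.5.

So if few Chlorella colonies express, you could see far less than tenfold and undervalue the better cassette. This probably explains why Chlamydomonas pools, often mostly non-expressers, can differ in luciferase yet look alike by RT-qPCR. Results there vary by lab, and I can only suspect the same in your organism.

To find out, screen about 160 random clones per cassette for activity above the parent. If positives are rare, retest each cassette's top five, pool equal cell numbers, and compare their mRNA ratio with that of the unscreened pools. State that the enriched ratio describes top expressers, and report the fraction expressing separately.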